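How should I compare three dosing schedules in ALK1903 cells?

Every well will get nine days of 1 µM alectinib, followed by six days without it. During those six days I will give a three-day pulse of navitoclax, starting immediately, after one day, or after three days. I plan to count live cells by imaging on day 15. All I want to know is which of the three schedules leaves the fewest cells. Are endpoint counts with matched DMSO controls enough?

Yes, they are enough. Extra work is needed when a conclusion requires ALK to be active after alectinib comes off, as in a claim that navitoclax kills without concurrent ALK inhibition. ALK1903 persisters still have low ALK phosphorylation a day into washout, so that claim would need a blot showing recovery. You are ranking schedules by the cells they leave. Whatever carries over from alectinib is part of each schedule and belongs in the result.

1. Seed all wells from one suspension, at a density that will keep the controls below confluence through day 15. Spread the conditions across the plate, with several wells for each.

2. Give the nine days of alectinib, refreshing the medium on the same days throughout.

3. Remove it with an identical rinse in every well. Persisters are sparse, and uneven handling can dislodge enough of them to distort a count.

4. Apply navitoclax at one concentration on days 9 to 12, 10 to 13, or 12 to 15. Include wells that receive only DMSO after alectinib. Change the medium in all wells whenever any arm needs a change, and keep the solvent concentration equal.

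5. On day 15, add a nuclear stain and a dead-cell dye, image the same area in each well, and count live cells with fixed thresholds.

6. Average the replicate wells and divide each schedule's count by the DMSO count from the same plate. Keep the raw counts in your report too.

7. Repeat with at least three independently prepared cultures. Compare log counts between schedules, treating the run as a block, and give the ratios with confidence intervals adjusted for the three comparisons.

Take forward the schedule with the lowest live count, and if two are practically tied, use the one that is easier to run.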